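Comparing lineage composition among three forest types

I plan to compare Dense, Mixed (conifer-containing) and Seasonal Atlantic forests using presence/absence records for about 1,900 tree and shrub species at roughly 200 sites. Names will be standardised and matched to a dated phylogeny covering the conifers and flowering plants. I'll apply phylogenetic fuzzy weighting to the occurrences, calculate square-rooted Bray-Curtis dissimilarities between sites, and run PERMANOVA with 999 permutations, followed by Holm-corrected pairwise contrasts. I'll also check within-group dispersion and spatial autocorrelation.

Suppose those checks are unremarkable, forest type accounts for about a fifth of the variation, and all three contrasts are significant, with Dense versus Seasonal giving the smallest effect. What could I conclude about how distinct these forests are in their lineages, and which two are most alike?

Your tree includes the split between conifers and flowering plants, and conifers characterise one of your three forest types. That matters because fuzzy weighting spreads each occurrence across related species, making it sensitive to deep branches and fairly insensitive to turnover near the tips.

Could a few conifers sway an analysis of 1,900 species? They could here. Replacing one flowering plant with a relative barely changes a site's weighted profile, so most differences between sites are smoothed away. Conifers, separated from the rest by roughly 300 million years, keep their weight almost entirely among themselves. Even a few percent of a site's list can therefore contribute heavily to the remaining dissimilarity, consistently pushing Mixed forest away from both other types. Dense and Seasonal could then emerge as the closest pair even if Mixed shares more genera and species with one of them. Your dispersion and spatial checks would not reveal this.

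You can conclude that all three types differ in lineage composition as this index measures it, and that Dense and Seasonal are least separated when deep lineages are emphasised. Neither that ranking nor the one-fifth figure can be taken as a general measure of their distinctness.

Repeat the analysis without conifers, and with a tip-sensitive measure such as nearest-taxon distance or UniFrac. If Dense and Seasonal remain closest, the broader claim is justified. If the ranking changes, report resemblance separately for deep and recent lineages.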